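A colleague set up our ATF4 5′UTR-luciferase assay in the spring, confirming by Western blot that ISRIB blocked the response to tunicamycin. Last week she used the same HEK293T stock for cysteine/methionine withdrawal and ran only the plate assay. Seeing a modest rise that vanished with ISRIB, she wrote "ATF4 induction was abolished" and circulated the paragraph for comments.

Her data support only "reporter induction was blocked." During this starvation, endogenous ATF4 can remain partly elevated after ISRIB has returned the weakly induced reporter to baseline, however well the two agreed under ER stress. She should repeat the fed, starved and tunicamycin conditions with and without ISRIB, sampling for blot and luciferase simultaneously. For each readout, she should confirm that the stress-induced rise clearly exceeds replicate scatter, then divide the drug-induced drop by that rise. She should report both fractions and let the blot decide whether "abolished" stays.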